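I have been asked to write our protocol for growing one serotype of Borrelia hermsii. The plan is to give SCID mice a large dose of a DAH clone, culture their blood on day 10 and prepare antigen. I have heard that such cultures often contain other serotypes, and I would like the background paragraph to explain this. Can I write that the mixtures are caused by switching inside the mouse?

That would go further than I can support. I can write that gene conversion changes the expressed variable major protein (vmp) gene without any antibody, and that most day-10 cultures made this way contain both the founder and a switched variant. I can also say that the founder remains because SCID mice have no adaptive response to remove it. As for location, the mouse is one candidate, alongside the inoculum and the culture tube.

The distinction matters because each location calls for a different repair. I need samples of the inoculum and of day-3 and day-10 blood from a few mice, each before and after culture. I will amplify the expression locus, compare HindIII digests and look for overlapping sequence peaks, with a known mixture to show my detection limit. Variants confined to day 10 would make an early harvest my first attempt, yield permitting. A mixed inoculum would suggest recloning, and variants seen only after culture would suggest shorter outgrowth.

I will write, "Day-10 cultures usually contain switched variants, which may originate before, during or after infection," and make typing part of the protocol.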